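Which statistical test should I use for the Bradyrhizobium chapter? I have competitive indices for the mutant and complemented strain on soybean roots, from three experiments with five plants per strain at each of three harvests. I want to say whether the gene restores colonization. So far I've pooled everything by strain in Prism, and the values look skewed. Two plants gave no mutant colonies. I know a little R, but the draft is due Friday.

Use a two-way ANOVA on log10 competitive index, with experiment as a block. Logging should reduce the skew, and pooling hides harvest and experiment effects. In R, with all predictors as factors:

```r
fit <- lm(log10(CI) ~ strain * harvest + experiment, data = d)
emmeans::emmeans(fit, pairwise ~ strain | harvest)
```

- For the two zeros, substitute one colony, flag them as below detection, and check that the conclusion holds without them.
- Check residuals with `plot(fit)`, and Holm-correct the three p-values with `p.adjust`.
- Assuming wild type was the competitor, claim restoration if the complemented strain beats the mutant and its confidence interval sits tightly around zero. If it improves but stays below zero, report partial restoration.

For the figure, plot individual plants by harvest in Prism, coloured by experiment.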